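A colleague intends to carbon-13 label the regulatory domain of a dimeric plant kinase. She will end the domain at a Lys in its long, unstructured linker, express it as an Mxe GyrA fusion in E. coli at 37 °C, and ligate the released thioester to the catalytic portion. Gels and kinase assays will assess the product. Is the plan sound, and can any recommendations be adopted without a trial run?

Choosing Lys from a cleavage table is customary, but it can waste much of the isotope. Lys, Arg and Gln junctions often lose about half the fusion before the cells are harvested, while the disfavored Gly gives good amounts of fragment.

She can rely on the way of choosing: express several junctions unlabeled, compare Gly with the native residue, check intact fusion on gels, and ligate at equal concentrations. She also has working starting conditions. These are expression for 6 hours at 25 °C, thiol-free binding to chitin, and release in 200 mM MESNA, 500 mM HEPES, pH 7.4, for over 12 hours at room temperature.

She cannot rely on any particular junction untested. The pattern is established in the flexible linker of a single protein, may depend on site rather than residue, and differs among labs. Evidence that Gly loses little at 25 °C is thin, and its behavior at 37 °C remains open.

She should run the trial and label the construct that provides the most active ligated kinase per liter.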